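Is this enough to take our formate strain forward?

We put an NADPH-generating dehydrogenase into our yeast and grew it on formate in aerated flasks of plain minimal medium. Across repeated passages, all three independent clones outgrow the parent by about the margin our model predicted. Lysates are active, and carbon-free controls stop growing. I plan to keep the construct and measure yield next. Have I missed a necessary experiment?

Go ahead. An extra experiment is warranted when an active NADPH enzyme fails to improve aerobic growth, because reactive oxygen species may be cancelling its contribution. That effect varies between labs, so you would check any such strain against its parent with and without an antioxidant. Your clones already deliver the predicted gain in plain medium, so there is no missing benefit to explain.

For each strain, divide dry weight gained by formate consumed, and compare across clones. Optical density alone cannot establish a better yield.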